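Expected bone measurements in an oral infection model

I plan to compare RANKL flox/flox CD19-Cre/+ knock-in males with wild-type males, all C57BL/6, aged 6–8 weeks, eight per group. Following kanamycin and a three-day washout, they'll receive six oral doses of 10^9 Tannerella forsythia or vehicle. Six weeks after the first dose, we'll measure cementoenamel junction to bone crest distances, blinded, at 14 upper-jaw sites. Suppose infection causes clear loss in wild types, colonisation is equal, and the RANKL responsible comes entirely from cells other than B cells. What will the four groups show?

Let's draw the four bars and ask what separates the genotypes besides B-cell RANKL. The Cre knock-in replaces one Cd19 copy, so our deletion mice also have less CD19 and express Cre. Could that protect bone on its own? It would have to blunt the inflammation that drives RANKL in other cells substantially. With one working copy, B-cell development and responses are largely preserved, and colonisation is equal, so we expect a small effect at most. Cre-only littermates would be the control needed to attribute any unexpected protection.

Next, do the baselines cancel? Our distance includes normal anatomy and continuing eruption as well as disease. RANKL is needed for eruption, but the bone-lineage sources remain intact here, so we expect little baseline shift. Comparing each infected group with its own vehicle group handles any modest offset.

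So we draw two similarly short bars for the vehicle groups and two similarly taller bars for the infected groups. Infected deletion mice should lose about as much bone as infected wild types, because the responsible RANKL is still being made. We expect a clear infection effect and little or no genotype-by-infection interaction.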